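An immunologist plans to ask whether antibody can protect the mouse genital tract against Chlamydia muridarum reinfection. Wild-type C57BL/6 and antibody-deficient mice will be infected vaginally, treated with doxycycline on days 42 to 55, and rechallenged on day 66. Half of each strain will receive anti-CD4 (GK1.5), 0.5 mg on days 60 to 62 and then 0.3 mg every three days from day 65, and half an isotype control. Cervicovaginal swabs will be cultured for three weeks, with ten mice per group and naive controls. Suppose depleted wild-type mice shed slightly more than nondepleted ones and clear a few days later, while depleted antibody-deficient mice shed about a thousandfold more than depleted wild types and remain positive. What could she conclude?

Removing CD4 cells also removes B-cell help, which could in principle lower antibody levels. However, depletion starts on day 60, when the response is established, and long-lived plasma cells keep secreting without help. Any lost boost on rechallenge would weaken protection in depleted wild types, narrowing the gap between strains, so it cannot explain a thousandfold advantage.

Both depleted groups received the same treatment, yet only those able to make antibody controlled and cleared the infection. She could conclude that antibody provides substantial protection against genital reinfection even when CD4 cells are depleted, with the slight delay in clearance indicating a modest additional contribution from those cells.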